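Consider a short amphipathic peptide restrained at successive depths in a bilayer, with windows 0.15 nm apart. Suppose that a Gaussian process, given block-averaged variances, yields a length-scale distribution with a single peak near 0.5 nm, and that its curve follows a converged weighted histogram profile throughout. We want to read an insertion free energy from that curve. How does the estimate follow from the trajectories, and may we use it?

The usual treatment equates observation noise with sampling variance, which can collapse a learned kernel, as it does for nonaarginine at a bilayer. We can derive where that choice enters.

A window with bias U samples a density proportional to exp[−(F + U)/RT]. Its histogram p therefore gives −RT ln p − U = F + b + ε, where b is a window offset and ε is error. Its average restraint force similarly estimates the slope F′.

Give F a Gaussian process prior with joint value and slope covariance K. Now assume that the errors are independent and Gaussian, with the measured variances forming a diagonal matrix D. This is the assumed step, and it gives C = K + D. Marginalizing the offsets turns C⁻¹ into a projected precision P, and the mean profile is k(x)ᵀPy, where k(x) holds the covariances between F(x) and the observations y.

Collapse would show as a length scale far below the spacing and a spoiled curve, and would call for inferring both noise terms. Here the sole mode exceeds the spacing and the curve matches a converged reference. Keep this profile and read the insertion free energy from it.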